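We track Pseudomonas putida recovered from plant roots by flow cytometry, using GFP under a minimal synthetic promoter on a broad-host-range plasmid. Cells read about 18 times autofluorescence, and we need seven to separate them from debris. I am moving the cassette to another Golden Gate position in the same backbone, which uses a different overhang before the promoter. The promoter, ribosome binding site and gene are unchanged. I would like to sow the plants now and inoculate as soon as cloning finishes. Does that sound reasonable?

The usual approach is to carry over the old brightness because the parts are identical, but this overlooks the overhang. RNA polymerase contacts DNA upstream of the -35 box, and in E. coli those four bases can shift expression more than tenfold. The size of this effect and the spacer remedy are unvalidated in your host, so make every comparison in P. putida.

Allowing a tenfold drop gives 1 + (18 - 1)/10 = 2.7 times autofluorescence, too dim for your gate. Measure old and new plasmids together before sowing. If the new one is adequate, carry on.

If it is not, return to the original junction or screen spacers, since an untested "neutral" one is no dependable fix. In your worst junction, place 36 random bases between overhang and promoter. Compare geometric means for about two 96-well plates of clones with the original strain, then retest and sequence the matches. Keep the spacer attached to its promoter, confirm that it tolerates a different junction, and verify the final strain before inoculating.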